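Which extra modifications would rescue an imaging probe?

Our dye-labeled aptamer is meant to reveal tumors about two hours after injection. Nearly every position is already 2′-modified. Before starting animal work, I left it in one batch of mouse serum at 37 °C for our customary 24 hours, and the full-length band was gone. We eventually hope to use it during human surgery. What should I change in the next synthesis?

**Best answer:** Keep the present design until you know whether it is actually fragile. Even the oligonucleotide of a licensed medicine can have a half-life of minutes in one human serum and last a day in another. Your missing band could reflect the batch, and mouse results need not predict human ones.

Set up three or more separate human sera plus your mouse serum, avoiding heat-inactivated products. In each, test the probe next to pegaptanib's oligonucleotide, with matching PEG status, concentration and serum fraction. At 37 °C, take a prequenched zero, then samples at 5, 15, 30, 60, 120, 240 and 480 minutes and the next day. Use the same nucleic acid stain for both molecules, fit the intact fraction to exp(−kt), and convert to half-life with 0.693/k.

Resynthesize if the probe reproducibly trails the reference in the most reactive serum. If it keeps pace there, covers your imaging window in ordinary sera and still binds, carry on. Treat this as a provisional rule, and measure circulation time in the animals.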